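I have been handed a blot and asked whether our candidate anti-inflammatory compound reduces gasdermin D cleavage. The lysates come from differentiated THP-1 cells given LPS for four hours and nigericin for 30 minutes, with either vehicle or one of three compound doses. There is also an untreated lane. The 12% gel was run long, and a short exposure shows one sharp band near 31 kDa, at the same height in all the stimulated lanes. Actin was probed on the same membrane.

Could this signal hold more than the pore-forming fragment? That worry arises in THP-1 cells infected with mycobacteria, where two gasdermin D bands can sit close together and only the one aligning with an LPS plus nigericin control should be counted. My cells received LPS and nigericin with no bacteria, so the vehicle lane is itself that control. Every dose gives a single, well-resolved band level with it. Ordinary densitometry will do. I will subtract background, divide each band by its actin signal, and report cleavage at each dose relative to vehicle.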